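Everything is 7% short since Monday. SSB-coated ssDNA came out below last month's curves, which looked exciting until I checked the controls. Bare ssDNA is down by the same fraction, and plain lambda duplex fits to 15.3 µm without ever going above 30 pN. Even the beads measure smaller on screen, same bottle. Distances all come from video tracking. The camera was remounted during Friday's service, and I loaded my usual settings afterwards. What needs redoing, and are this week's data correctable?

Your pixel calibration is almost certainly out of date, and the data should be correctable. Remounting changed the magnification, and your settings restored the old scale, which explains why even the beads shrank.

1. Check that the camera is secure, then image a stage micrometer in both axes, checking for rotation and distortion. Save the new scale in your default settings.
2. Multiply raw bead coordinates recorded since the service by the new scale divided by the old. Expect about 1.08, from 16.5/15.3, but use the micrometer value so that lambda remains an independent check.
3. Subtract the bead radii after rescaling, and remake any tracking templates.
4. Recalibrate trap stiffness and anything else referenced to the camera. Forces from an independently calibrated photodiode should stand, unless you used a bead size measured on screen. Video displacements multiplied by the old stiffness give forces about 7% low. Any video stiffness calibration done this week needs recomputing from corrected positions.
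5. Refit lambda, looking for about 16.5 µm, and overstretch a fresh tether to confirm a plateau near 65 pN.

Then compare the corrected SSB curves with last month's, expecting the difference to vanish. You only need to repeat runs where the error put a force clamp or fixed extension at a value you cannot use.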